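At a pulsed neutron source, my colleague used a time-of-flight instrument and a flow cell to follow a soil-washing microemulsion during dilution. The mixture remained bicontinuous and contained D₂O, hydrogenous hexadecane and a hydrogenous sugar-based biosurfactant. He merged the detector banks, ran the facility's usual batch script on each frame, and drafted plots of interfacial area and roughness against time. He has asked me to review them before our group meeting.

Most people would first fit Kq⁻⁴exp(−q²t²) plus a floating background and inspect the residuals. However, sugar headgroups probably add high-q intensity on any instrument, and good fits can still underestimate roughness t and overestimate S/V.

He should constrain the background independently and inspect q⁴exp(q²t²)I for each frame. Frames with persistent shoulders should have both values withheld, while flat ones support apparent values only. He should also compute (d/2)(S/V)/[φ(1−φ)] from each frame's Teubner–Strey period d and oil fraction φ. Anything well beyond 6–7 points to exaggerated area, making d the safer quantity to plot.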